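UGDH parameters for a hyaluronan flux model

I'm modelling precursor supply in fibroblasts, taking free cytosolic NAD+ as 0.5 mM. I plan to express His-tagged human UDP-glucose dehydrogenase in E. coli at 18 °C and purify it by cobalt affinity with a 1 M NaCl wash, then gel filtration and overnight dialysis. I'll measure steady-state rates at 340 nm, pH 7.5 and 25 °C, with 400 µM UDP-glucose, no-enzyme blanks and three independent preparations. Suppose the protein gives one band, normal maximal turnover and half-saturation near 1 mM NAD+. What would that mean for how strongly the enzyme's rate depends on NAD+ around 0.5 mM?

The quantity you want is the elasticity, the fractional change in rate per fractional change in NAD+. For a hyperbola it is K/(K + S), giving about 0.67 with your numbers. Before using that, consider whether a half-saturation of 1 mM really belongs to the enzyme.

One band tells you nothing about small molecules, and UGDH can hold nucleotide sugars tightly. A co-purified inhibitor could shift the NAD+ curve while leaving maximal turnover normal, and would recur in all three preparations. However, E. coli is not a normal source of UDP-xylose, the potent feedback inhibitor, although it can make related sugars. Could one of those relatives stay bound? Your protocol never checks, so you can't assume the enzyme is empty. Only experiment, not argument, supplies the answer, and the data on this protein are still few: it tends to carry host UDP-4-keto-xylose through salt washes, gel filtration and dialysis. That can raise apparent half-saturation from roughly 0.08 mM into the millimolar range.

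Your result therefore wouldn't establish strong intrinsic dependence, and clean enzyme is probably mostly saturated at 0.5 mM. Add an on-column wash of 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2. To verify removal, boil and spin an imidazole-free sample and look for nucleotide absorbance near 260 nm in the supernatant. Once that is gone, remeasure the NAD+ curve and take your elasticity from it.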